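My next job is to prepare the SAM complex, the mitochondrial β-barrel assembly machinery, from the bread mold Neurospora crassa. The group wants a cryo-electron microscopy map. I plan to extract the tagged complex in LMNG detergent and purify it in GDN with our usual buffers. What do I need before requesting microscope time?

First I'll run my normal concentrated preparation on blue-native PAGE to size the intact complexes. Thermothelomyces thermophilus SAM forms artificial dimers in detergent, and early arginine reduces them. I can't assume Neurospora follows suit, but similar pairing would have me mapping an artifact.

If unwanted dimers show up, I'll split one membrane batch between no additive, 200 mM arginine and 200 mM extra NaCl, pH-matched, from extraction through affinity elution. Comparing them on one gel, I'll pick arginine if only it helps, or either if salt matches it. If my original sample is mostly intact single complexes, I'll change nothing and book the microscope.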